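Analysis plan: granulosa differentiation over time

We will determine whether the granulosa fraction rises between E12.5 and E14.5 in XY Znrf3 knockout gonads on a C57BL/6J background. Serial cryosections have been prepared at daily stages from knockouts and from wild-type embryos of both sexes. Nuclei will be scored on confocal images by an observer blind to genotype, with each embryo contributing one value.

The customary count takes FOXL2-positive, SOX9-negative cells outside the rete and interstitium. Here it would also capture expanded, feminised supporting-like cells, which seem to occupy the poles too, and their accumulation could resemble granulosa differentiation.

We will therefore co-stain PAX8, thresholding against negative controls because Foxl2-rich supporting-like cells express it weakly. The endpoint will be 100 × FOXL2-positive cells negative for both SOX9 and PAX8 / gonadal somatic cells, with FOXL2/PAX8 cells reported separately. As this scoring is unvalidated and no known marker is decisive, trends will remain provisional pending single-cell RNA sequencing at each stage.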